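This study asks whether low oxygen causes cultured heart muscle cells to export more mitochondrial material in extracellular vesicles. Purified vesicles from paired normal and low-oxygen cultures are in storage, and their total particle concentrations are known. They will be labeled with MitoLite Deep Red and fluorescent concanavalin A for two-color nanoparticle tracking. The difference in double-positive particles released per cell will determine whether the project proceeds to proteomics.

MitoLite will be incubated with the vesicles first, provisionally for one hour, before concanavalin A is added for another hour. Despite their separate targets, simultaneous addition can almost eliminate MitoLite detection, pushing both groups toward zero and concealing an oxygen effect.

Before comparing groups, we will calculate retention for each channel and condition: the fluorescent-to-scatter ratio with both dyes divided by the ratio with that dye alone. Losses beyond replicate variation will prompt restaining with a longer delay or less concanavalin A. The proteomics decision will wait for this check.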